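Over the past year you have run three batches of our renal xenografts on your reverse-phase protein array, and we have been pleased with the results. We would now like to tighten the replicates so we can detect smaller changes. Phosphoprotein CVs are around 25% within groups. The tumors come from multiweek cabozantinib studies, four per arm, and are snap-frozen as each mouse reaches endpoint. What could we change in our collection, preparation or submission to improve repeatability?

The biggest gain will probably come from standardizing when the tumors are collected. Mice reaching endpoint individually differ in treatment duration and often in time since the last dose, and large cabozantinib-treated tumors can be quite necrotic.

- Add a dedicated pharmacodynamic cohort, dosed for about three to seven days and collected at 300 to 500 mm³. Harvest at a fixed interval after dosing, such as three hours, alternating between arms. If you must use endpoint tumors, still fix that interval.
- Freeze within a minute or two of excision, before weighing or photography, and keep the euthanasia method constant.
- Take viable tissue, avoiding the necrotic core, and pulverize it frozen so the submitted aliquot is representative.
- Submit each comparison together for lysis and printing in one batch, with a few earlier lysates as bridges.
- Increase to eight to ten tumors per arm. At a 25% CV, four per arm reliably detects only differences of about 60% of the mean, while ten detects about 33%, before correcting for multiple testing.

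A 25% CV is not unusual for endpoint xenografts. To see where yours arises, send us two separate pieces from each of three or four tumors, and we can print each lysate in duplicate. That will separate array, sampling and mouse variation before you pay for more animals.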